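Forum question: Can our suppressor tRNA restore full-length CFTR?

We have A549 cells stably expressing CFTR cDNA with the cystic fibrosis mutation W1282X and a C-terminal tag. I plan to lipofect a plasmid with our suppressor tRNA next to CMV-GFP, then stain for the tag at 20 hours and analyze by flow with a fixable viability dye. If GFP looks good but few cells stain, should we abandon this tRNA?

Best answer: Test the same plasmid without CMV-GFP alongside yours before judging the tRNA. Keep copy number equal, balance total DNA with promoterless filler, and compare the tag-positive percentage among all cells that were alive at fixation.

In lipofected A549 cells, a Pol II marker on a suppressor tRNA plasmid sharply shrinks the population showing readthrough. With CMV, marker counts and the brightness of the remaining responders appear normal at 20 hours. You could therefore see excellent GFP and scarce full-length CFTR with a perfectly useful tRNA. If the GFP version underperforms, first try co-transfecting GFP on its own plasmid.

Follow-up: Is that sure to work?

Reply: No. You can rely on the matched comparison to show whether the cassette is costing you responders. Separating the plasmids is only worth a try, since restored tRNA activity isn't established and some green cells may lack the tRNA plasmid. Score the tag across the whole live population again, and if it still lags, make your CFTR decision from the marker-free wells.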